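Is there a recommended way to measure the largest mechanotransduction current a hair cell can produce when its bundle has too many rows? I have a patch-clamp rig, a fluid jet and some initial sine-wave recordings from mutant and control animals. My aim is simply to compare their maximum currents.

Insert a sustained step toward the tallest row between two equal sine bursts, keeping their amplitude below what separates rows. Simply driving harder can break an abnormal bundle before every channel contributes. Begin the step around one quarter of peak drive and raise it cautiously while the second response grows. Divide the second peak-to-peak response by the first: anything reproducibly above one suggests current that the sine wave missed. Compare the largest repeatable currents, remembering that recruitment may remain incomplete. The technique is only lightly tested, so confirm that the gain requires the step.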